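Anyone filming airway cilia would assume that a normal beat frequency is believable when much of the image is moving. Yet both readings derive from the same pixel fluctuations, and can remain substantial in mostly dead tissue, possibly because debris moves.

A geneticist likewise trusts a fluorescent reporter that coincides with antibody staining for the native protein. If the reporter retains a fragment that the antibody binds, however, they coincide automatically. Both confirmations fail because one flaw reaches both signals.

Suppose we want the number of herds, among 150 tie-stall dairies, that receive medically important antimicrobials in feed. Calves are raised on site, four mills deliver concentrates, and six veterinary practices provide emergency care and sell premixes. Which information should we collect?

We need sources that no single purchase can evade together. Mill invoices and producer interviews resemble the paired signals above, although their joint error is an omission. A practice's premix is absent from mill accounts and can be left out at interview, so use would look rarer than it is.

Even identical lists from those two give only a minimum, possibly about half the true number, though the fraction is uncertain. Alongside them, collect prescriptions and sales from all six practices, including handwritten and still-valid earlier prescriptions. Assign each prescription to a mill delivery, a veterinary sale or no purchase, then check for deliveries lacking a prescription. Count a herd whenever any source shows a purchase or reported use.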